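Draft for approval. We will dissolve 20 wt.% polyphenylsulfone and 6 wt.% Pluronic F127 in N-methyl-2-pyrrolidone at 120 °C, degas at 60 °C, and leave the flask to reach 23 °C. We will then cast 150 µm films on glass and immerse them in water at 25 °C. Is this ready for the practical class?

Comments. The draft expects a hot polymer blend to be uniform after simply cooling to ambient. That can fail in mixtures that separate on heating, if even the room is too warm for them. With 10–15 wt.% F127, this system is two-phase from 20 °C upward, and needs a trip to about −16 °C and back before casting.

That requires enough additive, however. At this polyphenylsulfone content, the room-temperature limit is about 10 wt.%, and your 6 wt.% gives a single phase on the bench. Chilling would add nothing, so go ahead as drafted.

1. Stir vigorously at 120 °C for about 5 hours.
2. Degas the closed flask at 60 °C for about 12 hours.
3. Let it cool to 23 °C.
4. Cast the films and immerse them in the 25 °C bath.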